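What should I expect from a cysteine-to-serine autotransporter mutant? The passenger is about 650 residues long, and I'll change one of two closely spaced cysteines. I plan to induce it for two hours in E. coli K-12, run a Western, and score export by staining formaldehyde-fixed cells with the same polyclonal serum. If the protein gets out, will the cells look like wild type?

**Best answer**

You're changing something that may hold a fold together, then detecting the protein with a probe that depends on shape. When recognition sites are distorted or buried, even an abundant target disappears. Mosquito guts full of malaria parasites can look empty with one surface antibody after paraformaldehyde fixation, probably because the folded site is altered.

Your substitution could do what that fixative does, and you'd wrongly decide that export needs the cysteine. Nobody can promise bright or dark, as the evidence comes from one protein and one serum. But a single replacement can wipe out polyclonal staining while export, function and the Western band persist, apparently because the few accessible epitopes become hidden.

If your cells are dark, shave an unfixed sample: 10^9 cells/mL, 20 µg/mL proteinase K, 37°C. Pick a time that strips wild-type passenger and leaves a protease-sensitive periplasmic control intact. Blot with your serum, which still works on denatured protein. If the mutant band disappears too, score it as exported.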